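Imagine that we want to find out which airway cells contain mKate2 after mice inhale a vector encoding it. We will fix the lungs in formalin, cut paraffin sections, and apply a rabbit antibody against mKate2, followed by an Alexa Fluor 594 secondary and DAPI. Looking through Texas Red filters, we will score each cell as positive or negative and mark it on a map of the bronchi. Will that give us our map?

Whenever you see this protein and this dye together, stop and ask what could make a cell red. In mouse lung, mKate2 is still fluorescent after formalin, wax and dewaxing, and Texas Red filters accept light from both it and Alexa Fluor 594. If our antibody recognised something else, a mucin for instance, we would risk calling reporter cells mucin-positive. We would then move the antibody to another channel, starting with Alexa Fluor 647.

But look at what this antibody recognises. It binds mKate2 itself. A cell that glows because of the protein contains the reporter, and so does a cell that glows because of specifically bound antibody. We want only a yes or a no for each cell, so either source gives the right answer.

So we do ordinary immunofluorescence. First, cut sections from the vector lungs and from reporter-negative lungs with matching treatment and processing. Second, dewax them, rehydrate through graded alcohols, and perform whatever retrieval the antibody requires. Third, block, apply the primary, wash, apply the secondary, wash again, and mount with DAPI. Give the negative lung the same antibodies, because it shows you autofluorescence and nonspecific binding together.

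Fourth, choose an exposure, set the threshold above the background in that negative lung, and keep those settings for every slide. Finally, use the nuclei to identify individual cells, score the ones above threshold, and enter their positions on the map.

You might ask why we bother with an antibody when the protein already glows. Its own fluorescence may miss weakly expressing cells, and the antibody can help us see those. We have no need to know how much of each cell's light came from which source.

We therefore keep Alexa Fluor 594, and count the red cells above background as containing the reporter.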